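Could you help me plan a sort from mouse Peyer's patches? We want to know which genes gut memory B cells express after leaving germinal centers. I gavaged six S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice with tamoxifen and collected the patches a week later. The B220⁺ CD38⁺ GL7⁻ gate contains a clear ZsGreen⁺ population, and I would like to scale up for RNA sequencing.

The usual approach treats every green memory cell as germinal center (GC) output, but this driver also labels activated B cells that become memory directly. About half your sample could be GC-independent, even with later tamoxifen. Selecting switched cells discards genuine GC-derived memory, and antigen bait can enrich the contaminants.

Instead, cross in Vav-tTA and Col1a1-tetO-H2B-mCherry. Doxycycline stops mCherry synthesis, so each division halves the signal. Three days before tamoxifen, inject 2 mg doxycycline intraperitoneally, then supply 1 g/L in water with 5% sucrose for six days. Harvest three to ten days after tamoxifen.

In each mouse, use follicular cells as the mCherry-high reference and GC cells as the low reference. Sequence high and low ZsGreen⁺ memory separately, calling the low fraction predominantly GC-derived, since cells can also divide outside GCs.

Both subsets occur in Peyer's patches, but proportions may differ from those after protein immunization, and results across labs are mixed. Check that nearly all GC cells are low, high memory is almost entirely unswitched, and low memory carries more mutations.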